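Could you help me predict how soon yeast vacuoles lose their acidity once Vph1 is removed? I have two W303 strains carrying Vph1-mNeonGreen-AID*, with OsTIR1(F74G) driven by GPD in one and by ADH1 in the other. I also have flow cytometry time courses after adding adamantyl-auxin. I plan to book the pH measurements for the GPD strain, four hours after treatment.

Your fluorescence reflects synthesis balanced against destruction, and ADH1 already supplies enough receptor to drive that destruction. GPD can leave more Vph1 behind and degrade more before treatment, so plan around the ADH1 strain. Expect about 90% loss in 30 minutes and over 95% in 60, and start measuring pH within minutes, since four hours could miss the onset. The GPD penalty varies by target, so check both time courses. Subtract untagged background, divide by the corrected starting signal, and compare starting levels with a tagged strain lacking receptor.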